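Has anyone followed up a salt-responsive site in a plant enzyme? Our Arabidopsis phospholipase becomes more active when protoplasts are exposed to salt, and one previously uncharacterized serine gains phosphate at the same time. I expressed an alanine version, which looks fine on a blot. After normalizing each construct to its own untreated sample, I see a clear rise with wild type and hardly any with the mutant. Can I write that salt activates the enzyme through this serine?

You cannot yet, because your normalization would hide a dead enzyme. In mammalian phospholipase D1, S505A is reportedly inactive even at rest, while S505Q loses the phosphorylation site and retains basal function. That lone precedent may not transfer to plants, so make the glutamine version and test it beside your alanine.

Using untreated protoplasts with equal expression, subtract empty-vector activity from every value, then divide each mutant by wild type. Pick one scoring about one, regardless of side-chain size, and repeat the salt treatment. If neither qualifies, these substitutions cannot support your claim.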